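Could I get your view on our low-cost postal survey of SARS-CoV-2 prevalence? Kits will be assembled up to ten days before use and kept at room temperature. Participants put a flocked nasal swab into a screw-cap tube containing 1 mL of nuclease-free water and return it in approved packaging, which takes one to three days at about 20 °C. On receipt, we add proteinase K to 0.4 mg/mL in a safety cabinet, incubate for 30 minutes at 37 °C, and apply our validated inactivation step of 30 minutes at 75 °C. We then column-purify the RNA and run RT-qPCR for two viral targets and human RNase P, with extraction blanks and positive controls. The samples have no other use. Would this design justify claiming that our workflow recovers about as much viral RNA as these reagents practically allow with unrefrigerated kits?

Your laboratory steps give me little reason to expect a large avoidable loss. Heating at 75 °C can nick RNA, but short PCR targets tolerate some fragmentation, and digestion beforehand should reduce nuclease activity. Any proteinase K that survives the heat will be removed on the column, along with most inhibitors. Your blanks and positive controls will reveal contamination or a failed run.

What protects the RNA in the post, though? The water stops being nuclease-free when a nasal swab enters it. Intact virions will shield their genomes to a degree, but water bursts cells, and viral RNA from those cells or from damaged particles then spends up to three days with nasal RNases. Nothing added on receipt can restore it. RNase P won't measure that loss, because the usual assay also detects human DNA and can look healthy after much of the RNA has gone.

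That matters to your claim because you already have a reagent that digests RNases, and you add it only after the journey. Does an unrefrigerated kit really prevent you from putting it in the tube? Proteinase K is usually stored cold, but it is a robust enzyme that works at 20 °C and could well retain useful activity after ten days in solution. It might lose some through self-digestion, or expose protected RNA before the nucleases are destroyed, so I can't promise a gain. But if it helps, the same reagents would give more RNA, and your present workflow would be missing some weak positives.

I would therefore hold off on the claim and make one comparison. Split fresh positive nasal material between plain water and tubes preloaded with proteinase K ten days earlier, hold them at 20 °C for one and three days, and add enzyme to the water tubes as usual. Then incubate, inactivate and extract them all alike, and compare viral copies. I think preloading is more likely than not to win, and I am confident that your current design cannot exclude it.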